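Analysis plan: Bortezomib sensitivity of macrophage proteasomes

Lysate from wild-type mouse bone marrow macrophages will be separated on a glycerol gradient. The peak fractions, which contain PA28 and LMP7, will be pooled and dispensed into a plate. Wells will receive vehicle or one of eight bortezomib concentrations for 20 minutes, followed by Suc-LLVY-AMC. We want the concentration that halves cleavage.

Blots for PA28 and LMP7 would be required if we were asking whether cells had lost them, because cleavage can conceal either loss. Here the drug is added after fractionation to portions of a single pool, so composition is identical and activity is itself the endpoint.

We will therefore calculate 100 × (treated − blank)/(vehicle − blank) and fit a four-parameter logistic curve to find the concentration leaving 50% activity. As different laboratories' preparations give differing results, we will verify linear product formation and repeat with an independent pool.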